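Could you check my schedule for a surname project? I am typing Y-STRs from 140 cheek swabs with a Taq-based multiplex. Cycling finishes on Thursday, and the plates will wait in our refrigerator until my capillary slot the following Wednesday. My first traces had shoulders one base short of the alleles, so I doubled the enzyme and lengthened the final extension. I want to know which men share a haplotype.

Change the storage. Even at 4°C, Taq can add a second untemplated base after the normal A-tail, creating a peak one base too long that can eventually replace the true allele. Your extra enzyme and longer extension both encourage this, so use only enough to remove the shoulders.

On Thursday, straight after cycling, freeze the plates at −20°C, add three volumes of formamide, or add EDTA to about 3 mM. Have a few aliquots run that day and compare Wednesday's sizes with them, because fully shifted product gives one deceptively clean peak.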